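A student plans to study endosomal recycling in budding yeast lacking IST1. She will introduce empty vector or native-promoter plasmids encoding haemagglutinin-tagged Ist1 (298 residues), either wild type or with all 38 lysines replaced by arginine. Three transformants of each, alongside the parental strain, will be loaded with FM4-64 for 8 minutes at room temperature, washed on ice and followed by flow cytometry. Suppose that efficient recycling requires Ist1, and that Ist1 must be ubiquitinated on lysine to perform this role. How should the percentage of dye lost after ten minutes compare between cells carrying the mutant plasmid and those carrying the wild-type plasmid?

Cells with the lysine-free Ist1 should lose less dye, because arginine keeps the positive charge but cannot accept ubiquitin, so the protein cannot restore recycling.

Changing 38 of 298 residues, about 13%, could also make Ist1 misfold or disappear. However, unstable Ist1 would fail to rescue too, so this cannot reverse the comparison. It would matter if she used the result as proof that ubiquitination is required, which would call for at least an anti-haemagglutinin blot showing comparable soluble protein. Here that requirement is given.

The prediction therefore holds. The mutant should lose a smaller percentage of its dye, close to empty vector, while the wild-type plasmid restores roughly parental efflux.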